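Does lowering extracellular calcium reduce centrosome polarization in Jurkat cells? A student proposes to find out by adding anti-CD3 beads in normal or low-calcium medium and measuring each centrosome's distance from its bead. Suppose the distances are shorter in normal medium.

1. Does this establish stronger polarization? It does not, because Jurkat cells can engulf these beads, and an internal bead can also lie near the centrosome.

2. What would justify keeping beads? Uptake must prove rare and similar in both media. Label bead antibody after fixation but before permeabilization, inspect membrane-stained stacks, score only confirmed external beads, and report exclusions.

3. What should the student do by default? The student should use flat anti-CD3-presenting glass, which cannot be engulfed, and count cells whose centrosome is central and at the surface in both side views.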